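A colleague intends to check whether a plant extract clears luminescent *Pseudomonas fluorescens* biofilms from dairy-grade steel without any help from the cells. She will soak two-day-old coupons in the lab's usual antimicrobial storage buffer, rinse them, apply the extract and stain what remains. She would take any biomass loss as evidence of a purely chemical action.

Storage buffer may leave those cells active. Silencing day-old *Salmonella* biofilms takes about 6% sodium azide for 2 hours, far beyond preservative strength. Nothing establishes that dose for her system, so she should titrate 0.5–10% until luminescence is fully suppressed, keeping the highly toxic solutions out of acids and drains. Rinsing can lift the block, so azide must accompany the extract, with rinsed coupons serving as reversibility controls. Equimolar sodium chloride will test whether salt alone affects light or dispersal. If it mimics azide, she should change to a low-salt inhibitor before interpreting the staining.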